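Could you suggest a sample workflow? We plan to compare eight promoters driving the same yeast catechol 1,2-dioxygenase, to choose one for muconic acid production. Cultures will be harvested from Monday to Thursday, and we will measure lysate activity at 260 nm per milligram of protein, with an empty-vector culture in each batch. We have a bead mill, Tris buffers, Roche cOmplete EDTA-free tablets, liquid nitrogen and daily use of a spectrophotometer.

Most people would ask about background reactions in crude extract, but your empty-vector cultures let you subtract those. The staggered harvest matters more, because it invites you to bank samples and read them together. Cold storage can keep the substance of a preparation while its potency slips away.

Spores of microsporidian parasites offer an example. After time in a freezer they can still infect an easy worm host yet fail in a barely susceptible one, probably because storage weakens them, so the parasite's host range is underestimated.

Your lysates would likewise understate what the cells contained. Expect a day in the refrigerator to cost about half the activity, which would favour Thursday's promoters over Monday's. Liquid nitrogen can destroy the activity altogether.

Those tablets are no rescue. It happens that cOmplete EDTA-free can leave only about 6% of this enzyme's activity, and nobody knows why. The figures come from one yeast enzyme, so yours may differ, but avoiding both losses is easy. Lyse each culture cold on its harvest day, near pH 7.5, with neither cocktail nor EDTA. After the same short interval each time, assay with 0.5 mM catechol at 20–25°C. If any extract does receive cocktail and reads low, remake it without before suspecting the promoter or a shortage of iron.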